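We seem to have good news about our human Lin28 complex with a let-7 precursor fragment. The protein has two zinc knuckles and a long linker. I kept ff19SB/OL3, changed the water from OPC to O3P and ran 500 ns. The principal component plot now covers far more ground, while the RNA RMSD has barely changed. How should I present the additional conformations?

Your extra motion appeared when O3P met ff19SB/OL3, a pairing that can disorganize proteins at linkers, tails and metal sites while the RNA looks fine. Before claiming new states, examine protein-only RMSD, zinc distances and component loadings, then view the moving residues. Treat unraveling or escaped zinc as likely damage. The evidence covers few complexes, so check yours against fixed-charge production runs with bonded zinc, using both ff19SB/OL3/OPC and ff14SB/OL3/SPC/E. Keep tracking binding and RNA tertiary contacts, since OPC itself can break them over microseconds.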